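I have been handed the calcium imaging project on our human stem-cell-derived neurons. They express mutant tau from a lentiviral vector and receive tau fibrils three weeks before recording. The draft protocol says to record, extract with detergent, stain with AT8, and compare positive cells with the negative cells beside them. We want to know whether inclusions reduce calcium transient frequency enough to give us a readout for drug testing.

What do I know about those negative cells? Only that they retain no detectable AT8 after extraction. In seeded P301S transgenic neurons, extraction can hide widespread diffuse and punctate staining. If half my controls were equally impaired, I would see half the true effect.

The evidence is thin and labs' results vary, so I need a pilot, especially since viral overexpression can raise AT8 without seeding. I will fix seeded and unseeded tau-expressing cultures in 4% paraformaldehyde without detergent, then permeabilise and stain for AT8 and a neuronal marker.

If AT8 separates them, I will drop extraction for recorded coverslips and try thresholds at the unseeded 95th to 99th percentiles. Blind to activity, I will score somata and neurites to identify inclusion-bearing, early-pathology and apparently unaffected neurons.

If both are bright, I will score only the presence or absence of inclusions, using MC1, pFTAA or extraction.

Either way, I must record seeded and unseeded cultures, both mutant and wild-type, and vary my thresholds. Above all, I need to see whether negative neighbours behave like unseeded tau-expressing cells.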